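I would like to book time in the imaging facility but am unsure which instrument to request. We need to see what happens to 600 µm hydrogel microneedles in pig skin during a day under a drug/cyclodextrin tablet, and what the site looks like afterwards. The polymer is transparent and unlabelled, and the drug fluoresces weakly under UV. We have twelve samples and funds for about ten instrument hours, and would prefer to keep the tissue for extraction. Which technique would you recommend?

Request optical coherence tomography (OCT). It needs no label or sectioning, scans in seconds and leaves the tissue intact for extraction. A system near 1300 nm typically sees about 1 mm into skin at roughly 10 µm resolution, enough to measure insertion depth, swelling and the remaining pores.

The main obstacle is the tablet, which will scatter the light and hide the needles beneath it. Use a slightly undersized tablet or one with a small viewing hole, bearing in mind that uncovered needles may swell differently. I would divide the time as follows.

1. Spend one hour on a pilot with spare skin. Check that you can see through the baseplate and still distinguish swollen needles, whose contrast changes as they hydrate.
2. Allow four hours to follow three samples at about 0, 1, 3, 6 and 24 hours. Between scans, keep them at 32 °C, hydrated from below, in marked holders so that you can find the same needles again.
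3. Use four hours for the other nine with normal tablets, scanning before adding the tablet and at 24 hours, after lifting off its residue. Scan all twelve sites immediately after removing the arrays, with untreated skin for comparison.
4. Keep one hour for repeats.

Ask whether the facility bills in short slots, and analyse the images offline. Have the staff help correct depths for refractive index, which is about 1.4 for skin and falls towards 1.33 as the gel swells. Photograph the removed arrays and unwiped sites under a stereomicroscope too, remembering that excised skin will not reseal like living skin.

If your needles are Gantrez/PEG, look for missing tips, which can stay in the skin under tablets rich in hydroxypropyl-β-cyclodextrin. Check any material in a pore against its needle before calling it drug deposit. If tips are missing, repeat with glucose replacing cyclodextrin to separate its effect from peeling damage.

OCT will not show the drug, and its weak fluorescence will probably be lost in skin autofluorescence, so rely on extraction for that. If OCT is unavailable, reflectance confocal microscopy shows the pores well, but only to about 200 µm deep.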